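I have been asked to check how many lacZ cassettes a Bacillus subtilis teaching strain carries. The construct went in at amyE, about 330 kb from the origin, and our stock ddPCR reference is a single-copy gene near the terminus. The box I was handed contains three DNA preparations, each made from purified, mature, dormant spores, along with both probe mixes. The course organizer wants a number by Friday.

Do I need another reference? With growing cells I would, since unfinished replication can make one copy near the origin read around 1.5 against the terminus, even when doubling takes days. I would then use a neighboring gene and measure the bias in wild type.

But this DNA came from dormant B. subtilis spores, which contain a fully replicated chromosome. Origin and terminus are equally abundant, so the stock reference will do. I will run the duplex, calculate λ = −ln(negative droplets/total droplets) for each channel, and report λ_lacZ/λ_reference.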